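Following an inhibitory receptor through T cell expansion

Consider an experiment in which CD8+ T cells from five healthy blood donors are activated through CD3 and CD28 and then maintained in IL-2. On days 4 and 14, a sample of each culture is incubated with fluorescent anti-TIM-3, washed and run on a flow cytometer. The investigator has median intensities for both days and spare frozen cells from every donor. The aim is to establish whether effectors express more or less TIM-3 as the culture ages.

An antibody applied to intact cells reports only the protein on their exterior. Late CD8+ effectors grown in IL-2 can hold much of their TIM-3 internally, so the surface signal can fall while the amount per cell rises. These intensities could therefore give the wrong direction of change. Repeat the cultures, measuring surface and total protein side by side.

At each harvest, save a whole-cell lysate. Label the remaining sample with a fixable viability dye and anti-CD8, and divide it into surface and total aliquots. Give both saturating anti-TIM-3 for 30 minutes on ice. Wash, fix in 2% paraformaldehyde for about 15 minutes, wash again and permeabilize. Five minutes in 0.1% Triton is a reasonable starting condition for clone F38-2E2, provided the epitope and fluorophores survive. Block with serum. Incubate the total aliquot with the same conjugate for another 30 minutes and the surface aliquot with buffer, then wash twice and acquire.

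Carry fluorescence-minus-one controls through identical processing. They cannot reveal the extra nonspecific binding in permeabilized cells, so titrate the second stain against TIM-3 knockdown cells or unstimulated Jurkat cells.

Subtract the matched background from each median to obtain surface signal S and total signal T. Report S(day 14)/S(day 4) and T(day 14)/T(day 4) separately for every donor. If the first is below one and the second above one, expression has risen even though less receptor is displayed. A declining S/T suggests an inward shift, but it is only a relative index because fixation alters binding.

Evidence for this pattern is limited to one culture system, and the paired assay needs validation. Immunoblot the lysates to confirm the total, relying on the blot if permeabilized staining fails. Confocal microscopy checks location, and qPCR provides support. Surface staining alone remains adequate when the question concerns only the receptor accessible from outside.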